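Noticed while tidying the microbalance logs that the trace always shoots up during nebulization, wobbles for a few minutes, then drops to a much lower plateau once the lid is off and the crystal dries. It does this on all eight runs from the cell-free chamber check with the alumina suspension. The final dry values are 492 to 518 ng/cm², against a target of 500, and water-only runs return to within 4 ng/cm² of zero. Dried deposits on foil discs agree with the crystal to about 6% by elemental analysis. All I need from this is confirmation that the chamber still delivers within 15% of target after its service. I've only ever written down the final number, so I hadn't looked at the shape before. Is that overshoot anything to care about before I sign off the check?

No, that overshoot is normal, and you can sign off the check. The crystal responds to the water landing on it as well as the alumina, so the signal climbs during nebulization. It wobbles while droplets settle, merge and evaporate, then falls as the water leaves. The wet reading isn't a true mass anyway, because liquid damps the crystal, so the dry plateau you've been recording is the right number.

Your eight results run from 1.6% below target to 3.6% above, comfortably within 15%. The water-only runs show that drift and residue are negligible, and the foil discs independently confirm the deposited mass. I'd record those figures and file one typical trace with the note, "Transient wet loading during nebulization; dose read at stable dry plateau," so the next person knows what to expect.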